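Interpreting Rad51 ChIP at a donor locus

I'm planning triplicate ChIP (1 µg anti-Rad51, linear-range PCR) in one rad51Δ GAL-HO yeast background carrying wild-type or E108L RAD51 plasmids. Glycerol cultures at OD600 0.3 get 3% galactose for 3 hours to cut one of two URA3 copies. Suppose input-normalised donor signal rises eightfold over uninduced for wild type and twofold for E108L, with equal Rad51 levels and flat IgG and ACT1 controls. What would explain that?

Donor signal appears when Rad51 coats the resected break and that filament engages the homologous sequence. Fewer breaks would also lower it, but E108L cells would need severalfold less cutting. Both strains share the same GAL-HO system and induction, HO cuts independently of Rad51, and three hours from glycerol is ample, so that is unlikely. Equal protein levels exclude poor expression, and flat IgG and ACT1 signals argue against nonspecific recovery.

The best explanation is that E108L impairs Rad51's association with the donor, leaving some residual activity. It either forms filaments poorly or forms filaments that pair poorly, and ChIP beside the break would distinguish the two.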